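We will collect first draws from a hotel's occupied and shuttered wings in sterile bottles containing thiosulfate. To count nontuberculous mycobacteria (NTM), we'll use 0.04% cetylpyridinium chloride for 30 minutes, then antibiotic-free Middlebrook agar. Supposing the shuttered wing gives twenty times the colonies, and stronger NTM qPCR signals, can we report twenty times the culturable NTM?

Disinfectant acting during transport is the obvious worry, but your thiosulfate quenches it. I'm more concerned that everything recovered gets one label, because anything carried along then inflates the result. Silicone pollutant samplers, for instance, soak up tissue fat, whose pollutants are credited to the silicone, and the excess varies by organ.

Your passengers are other bacteria, probably commoner in the shuttered wing, so twentyfold could be a large exaggeration. Abundant background can overwhelm this treatment, leaving under 10% confirmed NTM from stagnant taps, compared with at least 75% from cleaner ones. Strong qPCR signals don't identify colonies.

Run heterotrophic plate counts to flag vulnerable samples, taking thousands per millilitre as a rough warning. Identify a random tenth or more of the colonies by MALDI-TOF, and scale each count by that sample's NTM share before calculating your ratio. Never apply one wing's share to the other.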